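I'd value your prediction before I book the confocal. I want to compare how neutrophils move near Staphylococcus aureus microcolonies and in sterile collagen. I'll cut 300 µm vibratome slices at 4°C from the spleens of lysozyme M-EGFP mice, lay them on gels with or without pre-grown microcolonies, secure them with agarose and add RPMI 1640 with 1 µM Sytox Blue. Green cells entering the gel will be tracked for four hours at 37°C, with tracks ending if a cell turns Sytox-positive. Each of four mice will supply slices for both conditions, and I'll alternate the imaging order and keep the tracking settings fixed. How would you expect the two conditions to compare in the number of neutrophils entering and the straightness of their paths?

Staphylococcal microcolonies release formylated peptides and other attractants, which can diffuse hundreds of micrometres through collagen within minutes to tens of minutes. These should draw neutrophils from the slice and orient them. With no fibrinogen added, a substantial fibrin barrier is unlikely.

If the comparison misled despite paired mice and fixed settings, one unseen cause could be cell identity. Spleen slices release many cells, but most are non-fluorescent lymphocytes. Monocytes and macrophages do express lysozyme M-EGFP, yet they are generally dimmer and slower than neutrophils, and resident macrophages tend to stay in the tissue. They would have to supply a large share of the bright, fast-moving entrants to change the result, which is unlikely within four hours. Endpoint Ly6G staining could confirm this.

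Another cause could be track length. Cells dying near colonies give shorter tracks, which tend to look straighter, while cells circling a colony after arrival look less straight. Death should mostly follow the approach, leaving many usable minutes of migration. Comparing equal-duration segments before contact handles both effects without changing the experiment.

The expected result is that more neutrophils enter gels containing microcolonies and follow straighter, colony-directed paths, then slow and cluster on arrival, with some becoming Sytox-positive. Sterile collagen should show fewer entrants and more meandering paths. The design is suitable for detecting that difference, so the confocal booking can go ahead.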